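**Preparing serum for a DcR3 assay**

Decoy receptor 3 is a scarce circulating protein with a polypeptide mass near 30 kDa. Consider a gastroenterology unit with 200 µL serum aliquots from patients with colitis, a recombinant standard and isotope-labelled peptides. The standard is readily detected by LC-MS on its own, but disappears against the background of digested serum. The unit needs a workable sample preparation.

Analysts commonly dilute serum in buffer, perhaps with urea, and add an equal volume of acetonitrile, but this can both retain albumin and lose the target. Albumin needs nearer 60% solvent to precipitate well, and urea may keep it dissolved. Meanwhile, buffer salts lower the percentage that DcR3 can tolerate. Simply adding more solvent therefore cannot rescue a buffered sample.

Change the diluent and the percentage together. To each aliquot, add 200 µL of unbuffered water followed by 600 µL of acetonitrile, which also does the partial unfolding. After mixing, give the tube 10 minutes in a sonic bath at 20 °C and 10 minutes at 12,000 × g. Recover the liquid and dry it under vacuum.

Recovery from serum is poorly established, so measure it by comparing intact DcR3 spiked before and after precipitation. The labelled peptides, added later, cannot reveal this loss. Also examine both fractions across 45–70% solvent for albumin and DcR3. If they always precipitate together, dilute the serum's own salt with additional water.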